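"The oligodendrocytes have switched on a new protein!" That's tempting when you find it in cells stained by CC1, the usual antibody for these nerve-insulating cells. Yet a day after mouse spinal cord injury, CC1 can also stain grey matter neurons. Nobody knows why, but the protein could be theirs.

Or picture a tap that keeps testing positive for Legionella pneumophila despite treatment. The Legiolert test scores brown or cloudy culture wells, and other bacteria living in an outlet can produce those too. You could keep raising the dose without ever checking what grew.

The biology differs, but each time a supposedly exclusive signal sends us after the wrong population.

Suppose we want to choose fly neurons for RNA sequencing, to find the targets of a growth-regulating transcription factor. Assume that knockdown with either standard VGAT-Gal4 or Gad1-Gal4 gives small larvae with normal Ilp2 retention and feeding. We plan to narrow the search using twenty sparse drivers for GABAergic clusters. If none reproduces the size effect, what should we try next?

Ordering twenty more would be like dosing that tap again. The effect might need several clusters together, but we haven't established that it's GABAergic at all. Our drivers, like CC1 and the cloudy wells, admit other members. Their larval patterns differ, each matching GABA staining only in part, and VGAT-Gal4 takes in the insulin-producing cells, which Gad1-Gal4 leaves out. These IPCs regulate growth, so we could end up sequencing the wrong neurons.

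Stain both reporter patterns for GABA and Ilp2 when growth first diverges. Next, knock down with Ilp2-Gal4, since normal Ilp2 retention doesn't acquit IPCs. Staining can't show who causes a phenotype, so also add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown, checking that the factor returns in IPCs. If size recovers relative to matched controls, put IPCs on your sequencing list, and pursue the Gad1-Gal4 cells separately.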